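A parasitologist would naturally assume that a drug against Theileria must halt the white cells that this parasite drives to multiply. Yet some compounds deplete it while the cells keep growing, possibly because the surviving parasites suffice.

Similarly, immunologists select T cells by whether they multiply on meeting a tumour. Some kill without measurably dividing, perhaps because division takes extra stimulation. Both tests demand something beyond the activity sought.

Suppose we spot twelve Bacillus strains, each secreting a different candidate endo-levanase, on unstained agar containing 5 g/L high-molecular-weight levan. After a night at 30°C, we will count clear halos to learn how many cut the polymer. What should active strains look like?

Here too, the visible sign may ask for more than activity.

| Activity | Sign | Possible extra requirement |
|---|---|---|
| Depleting parasites | Host arrest | Deeper depletion |
| Killing tumour cells | Division | Further stimulation |
| Cutting levan | Clearing | Digesting long fragments |

The count could therefore be too low. What the analogy cannot tell you is that partial digestion can make levan agar cloudier. Endo-levanase-expressing E. coli can give a wide turbid halo, while concentrated purified enzyme gives a clear centre with a turbid border.

Secreting hosts may differ, so allow for either appearance on a pilot plate and treat both as candidate positives. Before fixing a scoring rule, run melted agar plugs on thin-layer chromatography. An oligosaccharide ladder in the halo, absent from distant agar and a control strain's plug, supports endo-cleavage.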